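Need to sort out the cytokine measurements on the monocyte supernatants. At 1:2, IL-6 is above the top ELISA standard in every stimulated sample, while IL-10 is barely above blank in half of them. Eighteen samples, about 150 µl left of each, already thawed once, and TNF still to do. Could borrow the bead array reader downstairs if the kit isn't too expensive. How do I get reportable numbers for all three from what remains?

I'd stay with ELISA, diluting much further for IL-6 and TNF and spending most of the volume on a high-sensitivity IL-10 kit. A standard bead array may be no more sensitive for IL-10, and would probably still need a separate dilution for IL-6.

Get all the kits in before thawing. Thaw once on ice, spin, and allocate about 110 µl to IL-10, 25 µl to TNF and 10 µl to IL-6. That covers duplicate 100 µl wells at 1:2 for IL-10, but check the kit's sample volume before ordering, and look for a bottom standard around 1 pg/ml or lower.

On the first day, run IL-10 and pilot the other two on a few strips, using three samples spanning the expected responses. Try IL-6 at 1:50, 1:250 and 1:1,250, and TNF at 1:20 and 1:100 in single wells. Hold the remainder at 4°C and run the full set the next day, avoiding another freeze. Unstimulated controls need less dilution, so keep any IL-6 values already in range and give that volume to TNF. Include culture medium at matching dilutions as a blank, plus medium spiked with standard to check recovery, aiming for 80 to 120%.

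The beads are the better choice if the kit's quantification limit for IL-10 clearly beats your current ELISA, or your volumes turn out short. They usually take 25 to 50 µl per well, enough for duplicates both near neat and at about 1:100. Eighteen samples run that way, plus standards, fit one plate. Check compatibility with the reader downstairs, and compare a three-plex quote with the ELISAs you'd need to buy.

Report only values within the quantifiable range, using one method per cytokine and noting the thaw history. If IL-10 remains too low, report it as below the limit of quantification, corrected for dilution. That is a legitimate result, particularly with early harvests, since IL-10 rises later than TNF and IL-6.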